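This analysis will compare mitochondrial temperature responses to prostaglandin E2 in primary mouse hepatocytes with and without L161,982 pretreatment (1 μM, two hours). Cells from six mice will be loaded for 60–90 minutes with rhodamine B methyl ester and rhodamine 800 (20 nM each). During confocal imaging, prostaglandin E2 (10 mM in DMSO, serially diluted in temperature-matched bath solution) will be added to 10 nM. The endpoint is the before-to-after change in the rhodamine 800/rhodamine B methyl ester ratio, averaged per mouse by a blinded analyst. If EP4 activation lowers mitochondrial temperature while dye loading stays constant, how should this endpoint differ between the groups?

The direction follows from how your two dyes respond. Rhodamine B methyl ester becomes brighter as temperature falls, while rhodamine 800 is comparatively insensitive. With loading constant, cooling increases the denominator and lowers the 800/B ratio, by roughly 2–3% per degree.

The DMSO delivered with the prostaglandin could in principle alter fluorescence or mitochondrial function. However, going from 10 mM to 10 nM is a millionfold dilution, leaving 0.0001% DMSO. That is about a thousandth of the 0.1% routinely tolerated by cells, and both groups receive it, so it is not a credible source of a difference. Matching the solution temperature also removes the obvious thermal artefact of addition.

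You might also wonder whether the block will be complete. L161,982 at 1 μM is well above its affinity for EP4 and should largely suppress the response to 10 nM agonist, provided it remains present during loading and imaging. Other prostaglandin receptors could leave a residual response, but that would not reverse the EP4-dependent difference.

You should therefore see a negative after-minus-before change in cells given prostaglandin E2 alone, and a smaller decrease or a change near zero after L161,982 pretreatment. Within each mouse, the pretreated change minus the unpretreated change should be positive, reflecting the cooling that EP4 blockade prevented.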